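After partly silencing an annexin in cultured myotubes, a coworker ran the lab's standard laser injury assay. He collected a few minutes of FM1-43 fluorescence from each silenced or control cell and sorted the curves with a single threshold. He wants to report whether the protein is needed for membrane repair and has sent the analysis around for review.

Thresholding forces a verdict on every curve, although partial silencing can leave roughly half ambiguous, including some from dying cells. He should repeat the injuries on a gridded dish, record each target's position, and score it as present or gone one hour later. The comparison is then the proportion of all wounded cells lost. Starting differentiation before adding the shRNA helps, since annexin-poor myoblasts may not fuse. Other groups report mixed results, so he should confirm that uninjured neighbors persist and dead cells actually detach.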